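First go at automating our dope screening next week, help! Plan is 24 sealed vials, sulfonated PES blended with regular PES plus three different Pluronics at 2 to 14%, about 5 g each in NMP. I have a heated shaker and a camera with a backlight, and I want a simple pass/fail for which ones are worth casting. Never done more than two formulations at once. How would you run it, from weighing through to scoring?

I'd fix the total polymer content and blend ratio, vary only the Pluronic, and score at your casting temperature, because these mixtures can cloud on heating as well as cooling.

1. Use 18 vials for the three Pluronics at 2, 4, 6, 8, 11 and 14 wt%. Add three duplicates, two Pluronic-free controls and one deliberately clouded with water.
2. Dry the PES overnight under vacuum at about 120 °C, the sulfonated PES at 60 to 80 °C and the Pluronics at about 40 °C.
3. Make about 120 g of one concentrated stock. For a final 16% polymer, use 4.00 g of 20% stock per vial, then 0.10 to 0.70 g Pluronic and NMP to 5.00 g. Dispense by weight, as it is too viscous for ordinary pipettes.
4. Use identical flat-bottomed vials with PTFE-lined caps, label the lids and record the sealed weights. NMP is a reproductive toxicant, so work in a hood with butyl gloves.
5. Shake overnight at 60 °C and around 300 rpm. If streaks remain, use a roller or stir by hand, since shakers struggle with viscous dopes.
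6. Reweigh, and remake any that lost more than about 25 mg.
7. Photograph them warm, then after 24 and 72 hours at casting temperature. Lock exposure, focus and vial position, block room light and put black stripes across half the backlight.
8. Measure stripe contrast through the liquid relative to the controls, which is less sensitive to color than brightness is.

Pass a vial if it keeps at least 90% of control contrast at both later readings, has no layers or gel, and flows when tilted. That cutoff is a starting point, so check it by eye and cast a couple of borderline ones. A clear vial can still be separated, so inspect its full height.

Before dropping a cloudy high-Pluronic vial, you could chill it sealed overnight at about −16 °C and photograph it again once it has returned to room temperature unheated. This can remix polyphenylsulfone/F127 dopes for long enough to cast, but may not work for your blend, so score any that clear separately and note how long they stay clear.

Try four vials this week, including a 14% one, to catch mixing and lighting problems before the full run.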